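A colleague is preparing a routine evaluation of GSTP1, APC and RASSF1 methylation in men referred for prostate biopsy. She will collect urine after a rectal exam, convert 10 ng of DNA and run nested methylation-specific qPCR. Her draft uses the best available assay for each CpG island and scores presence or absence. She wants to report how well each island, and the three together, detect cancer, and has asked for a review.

A quick result from this draft would mistake the sensitivity of one assay for that of the whole island. In low-input urine DNA, assays on different regions and strands of an island often detect substantially different prostate cancer patients. Some pairs are nearly redundant, but she cannot assume hers would be, even with collection after a rectal exam.

The main revision is to run six assays instead of three.

1. For each island, pair a forward-strand assay with a reverse-strand assay on a different region. Keep outer primers under 200 bp apart.
2. Run both on every sample, including those from biopsy-negative men.
3. Call the island positive when either amplifies, and record the stronger signal. Requiring agreement would discard the very patients the second assay is there to find.
4. Calculate each island's sensitivity and specificity from that call. Relative to the more sensitive assay alone, she should expect a few to about 25 percentage points more sensitivity and up to about 20 points less specificity, usually much less. Some added biopsy-negative positives may have missed cancers, but she should budget for them as false positives.
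5. Count positive islands, giving each man a score from zero to three, and choose the cutoff that meets her target specificity. The gain usually exceeds the loss island by island, though the benefit to a whole panel is unmeasured.

Should a pair disappoint, she can compare the fraction of cases that its second assay adds with the fraction of controls it adds, and retain it where the cases justify the false positives. That rule holds whether the disagreement comes from sampling, patchy methylation or incomplete conversion.

I recommend that she order the three opposite-strand assays before starting and write the either-positive rule, with one vote per island, into her protocol.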